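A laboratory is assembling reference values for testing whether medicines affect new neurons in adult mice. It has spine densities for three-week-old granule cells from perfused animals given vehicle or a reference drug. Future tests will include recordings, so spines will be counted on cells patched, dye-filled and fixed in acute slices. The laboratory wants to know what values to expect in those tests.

A spine is counted only if it is present after preparation and then detected. Write measured density as M = D × P × V, where D is density in life, P is the proportional change during preparation, and V is the fraction visible.

For matched cell age and layer, D cancels between preparations, leaving k = M(filled) / M(perfused), the ratio of their P × V products.

Expecting bright fills to give higher counts considers only V. Yet V cannot exceed one, and P can fall, possibly through retraction of new spines. Gains in sliced, unpatched CA1 neurons do not determine P for patched young granule cells, whose counts can be about 45% lower despite bright labeling.

Therefore, start with M(filled) = 0.56 × M(perfused). If both groups share k, as they roughly appear to, it cancels from the drug-to-vehicle ratio but multiplies the difference. Carry ratios forward, expect differences to nearly halve, and keep separate reference values.

This k is weakly established, spanning roughly 0.4 to 0.75 before protocol differences. Measure it in both groups in a standardized pilot.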